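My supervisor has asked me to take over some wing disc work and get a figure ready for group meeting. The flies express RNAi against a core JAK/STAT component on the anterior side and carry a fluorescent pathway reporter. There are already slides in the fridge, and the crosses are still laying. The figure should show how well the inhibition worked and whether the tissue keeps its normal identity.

Ordinarily I would set the untargeted half to 100%, but here the knockdown pushes that half upward. JAK/STAT keeps its ligand Unpaired in check, so losing receptor or Stat92E releases a surplus onto posterior cells that remain responsive. My usual plot would flatter the RNAi and erase the posterior response.

So I need fresh discs with and without the hairpin, equally aged and imaged together. I'll subtract background and scale each half to its counterpart in the controls. The figure gets two bars, probably low for anterior and high for posterior. How high is something I have to measure.

For identity, I must look outside the driver domain as well. Less mirror and new Nubbin in the posterior notum would indicate conversion towards wing. An upd in situ will tell me whether the anterior really is overexpressing ligand.

I'll also set up dominant-negative Dome today. It may inhibit less completely, but it soaks up Unpaired, so it is the tool to use when we want the neighbours left alone.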